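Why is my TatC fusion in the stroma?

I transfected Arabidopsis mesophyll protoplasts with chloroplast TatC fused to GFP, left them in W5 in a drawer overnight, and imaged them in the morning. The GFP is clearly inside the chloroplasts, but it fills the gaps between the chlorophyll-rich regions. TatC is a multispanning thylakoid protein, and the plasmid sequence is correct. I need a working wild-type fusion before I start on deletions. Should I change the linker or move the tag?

Before recloning, repeat the incubation in light. Chloroplasts keep importing protein in a dark drawer, but delivery to thylakoids can stall, leaving even a very hydrophobic protein in the stroma. Insertion may need the stronger proton motive force of illuminated thylakoids. That explanation is unproven, and the evidence for the light requirement comes from overexpressed SCY1 and its truncations, so test TatC directly.

1. Grow donor plants on a reversed cycle of 12 hours light and 12 hours dark. Your overnight incubation then falls in their day, giving more healthy protoplasts.
2. Co-transfect the fusion with an inner envelope marker, since poor chlorophyll overlap could mean either stroma or envelope. Transfect a soluble stromal marker in parallel.
3. Wash each sample and split it between two plates in W5. **Keep one under growth chamber lights and one dark, both at 22 °C for 12 hours.** No best intensity is known, so start with the plants' growth light.
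4. Image about 16 cells per condition, spectrally unmixing GFP from chlorophyll if possible. Calculate Pearson correlations with chlorophyll and the envelope marker. Against chlorophyll, expect roughly zero for stroma and 0.7 for thylakoids. Envelope proteins correlate weakly with chlorophyll and strongly with their marker.

If TatC moves onto chlorophyll in light while the stromal marker stays distinct, keep your construct and assign its location from illuminated cells. If the plates agree, either condition will serve, and a persistently stromal signal makes the tag worth investigating. Proving insertion still takes biochemistry.

If today's cells are healthy, try illuminating them for five hours, although this rescue is less well documented. Adding cycloheximide as the lights go on tests whether existing protein relocates.

The drawer will be useful for your deletions, because darkness simplifies the result to envelope retention or stromal release. Retest every stromal construct in light to see whether it can also reach thylakoids.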